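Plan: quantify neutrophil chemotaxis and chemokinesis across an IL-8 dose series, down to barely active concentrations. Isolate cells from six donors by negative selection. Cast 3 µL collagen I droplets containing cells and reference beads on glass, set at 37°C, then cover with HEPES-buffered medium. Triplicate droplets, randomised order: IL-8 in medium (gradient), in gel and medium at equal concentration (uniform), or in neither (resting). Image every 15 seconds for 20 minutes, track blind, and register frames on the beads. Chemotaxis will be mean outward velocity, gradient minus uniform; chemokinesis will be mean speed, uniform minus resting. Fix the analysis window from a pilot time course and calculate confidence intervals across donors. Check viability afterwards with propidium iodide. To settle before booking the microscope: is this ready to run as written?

Several features of a small collagen droplet could distort migration measurements. Gel swelling or stage drift could imitate directed movement, but registration on embedded beads largely removes this. The imposed gradient will eventually fade, although a protein of this size should need roughly tens of minutes or longer to equilibrate, and the pilot will locate a usable window. Imaging every 15 seconds is adequate for cells moving a few micrometres between frames, and HEPES should hold the pH.

The more serious issue is whether the uniform condition stays uniform. Such a control assumes that cells sense the attractant without appreciably consuming it, yet neutrophils bind, internalise and degrade IL-8. Cell density is not stated, but as a rough estimate, two million cells per millilitre with 50,000 receptors each provide nearly 0.2 nM of binding sites. That is negligible beside a high dose but comparable to a barely active one. Uptake would begin while the gel sets, before any external reservoir is present.

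Adding medium at the original concentration would then surround a depleted gel with richer fluid, creating an outward chemotactic cue in the supposed control. Subtracting that response would underestimate chemotaxis, while the lowered interior concentration and added directional stimulus would distort chemokinesis. Because fractional depletion is greatest at low doses, the error could shift the apparent threshold and change the shape of both curves. Neither bead registration nor propidium iodide would detect it. Earlier exposure in the uniform gels could also desensitise cells, although this should matter mainly at high doses.

The plan is probably not ready for its lowest doses, and confidence in this concern is moderate because its size depends on cell density. One precaution is warranted: extend the pilot to compare outward velocity in low-dose uniform and resting droplets across decreasing cell densities. The main experiment should then use a density at which the uniform droplets show no excess outward drift and further dilution no longer changes their speed.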